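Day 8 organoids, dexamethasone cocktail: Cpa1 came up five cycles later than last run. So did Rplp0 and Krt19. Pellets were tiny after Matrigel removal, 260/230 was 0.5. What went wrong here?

This looks like an RNA prep problem. Cpa1 moved with Rplp0 and Krt19, so normalized expression is unchanged and the differentiation probably worked. Five cycles means roughly 30-fold less effective template, and two causes could be contributing.

1. You most likely lost material during Matrigel removal, given the tiny pellets. Next time, aspirate the medium and lyse the domes directly in TRIzol, using 1 mL for two or three pooled domes, and precipitate with glycogen. If the wells were sparse before harvest, pool more or seed more densely.
2. Guanidine or phenol carryover may be inhibiting reverse transcription or PCR. A 260/230 of 0.5 fits, although very dilute RNA gives poor ratios anyway. Add a second 75% ethanol wash, or an extra wash and dry spin if you use columns.

To tell them apart, run Rplp0 on neat and 1:10 cDNA, alongside last run's cDNA. A shift of about 3.3 cycles argues against PCR inhibition, while a much smaller one supports it. This won't reveal an inhibited RT, so also measure the RNA by Qubit, since NanoDrop can overestimate dirty samples.

If there's enough RNA, clean it up, elute in 10 to 15 µL, and repeat the RT with matched input, including your old RNA as a control. If there's almost none, harvest again, particularly if Cpa1 is near cycle 35 or replicates scatter.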